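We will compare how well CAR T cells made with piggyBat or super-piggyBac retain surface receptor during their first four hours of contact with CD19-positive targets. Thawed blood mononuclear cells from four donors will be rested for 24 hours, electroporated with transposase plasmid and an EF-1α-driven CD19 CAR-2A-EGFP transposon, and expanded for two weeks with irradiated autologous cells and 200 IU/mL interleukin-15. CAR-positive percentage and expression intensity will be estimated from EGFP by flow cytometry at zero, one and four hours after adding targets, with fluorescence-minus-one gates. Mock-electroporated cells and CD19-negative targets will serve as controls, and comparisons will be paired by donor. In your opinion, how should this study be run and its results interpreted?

Let's draw what the construct makes. One transcript yields two separate proteins, because the 2A peptide splits them during translation. The CAR goes to the membrane, while EGFP stays in the cytosol with a half-life of roughly a day.

Now we add CD19-positive targets. Engaged CAR is internalised over minutes to hours, and a large share can leave the surface within our window. EGFP does not go with it, so a cell could lose nearly all its surface receptor and remain just as green. The discrepancy is as large as the whole effect we want to measure, and neither our gates nor our negative controls would expose it. As planned, we would see nearly flat EGFP traces for both transposases and might wrongly conclude that both retain receptor equally well. Any baseline difference would reflect transgene expression, including copy number and insertion site.

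So we need a surface stain, which brings a second risk. Recombinant CD19 and many anti-idiotype antibodies compete with target-derived CD19, so occupied receptor can look like lost receptor. We should use an antibody against an extracellular tag, linker or spacer, after checking that antigen binding does not block it.

We should keep the donors, controls and time points, but measure surface CAR directly. At zero, one and four hours, we chill the samples, separate conjugates and stain without permeabilising. We gate on live, single, EGFP-positive T cells, so that cells which have lost receptor remain in the analysis. We then express background-subtracted CAR intensity relative to time zero and the matched CD19-negative culture, and compare systems within each donor, also at similar EGFP levels because starting expression can affect fractional loss. We expect surface CAR to fall with CD19-positive targets while EGFP holds steady. Only the direct stain can tell us whether either product retains it better.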